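"No single histone reacts, so the target must be something else." That quick verdict fails for a nanobody that recognises only the joined proteins H2A and H2B. Tested separately, each is blank, whereas in a blot of extract they probably find each other again and give a band.

Now take one variant of the enzyme inhibitor alpha-1-antitrypsin. A fucose on its sugar chain favours enzyme capture, probably by shifting the chain's tips. Remove the tips to simplify analysis and the advantage vanishes, though the fucose stays. Both simplifications keep the part of interest while removing what it depends on.

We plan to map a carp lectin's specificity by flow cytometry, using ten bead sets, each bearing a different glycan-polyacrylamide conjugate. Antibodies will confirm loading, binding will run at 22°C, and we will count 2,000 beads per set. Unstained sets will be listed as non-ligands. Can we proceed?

Once more, an isolated part represents a whole assembly, and may bind less well without its support.

| Case | Part kept | Context lost |
|---|---|---|
| Nanobody | One histone | Its partner |
| Inhibitor | Fucose | Chain tips |
| Beads | Glycan epitope | Natural chain and surface |

Real ligands could therefore be listed as non-ligands. On plates, a glycan can bind on one carrier and appear negative on another. On beads this remains a suspicion, which a second carrier would test.

Before proceeding, add albumin conjugates of all ten glycans and beads with each bare carrier. Titrate at 22°C and 4°C. Since antibody staining cannot prove access for the lectin, also test glycosyltransferase-transfected cells against empty-vector controls. Accept specific, reproducible binding on either carrier, and list a negative only when all these tests agree.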